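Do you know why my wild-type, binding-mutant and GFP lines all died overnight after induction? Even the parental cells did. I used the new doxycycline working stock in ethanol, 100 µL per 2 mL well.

The ethanol is almost certainly responsible. Adding 100 µL to 2 mL gives nearly 5% if the stock is in absolute ethanol, enough to kill many lines overnight. The parental cells dying fits, because they have nothing to induce.

Also check the doxycycline calculation. If that stock was 1 mg/mL, you added nearly 50 µg/mL, far above the usual 0.1 to 1 µg/mL and potentially toxic itself.

For the next attempt:

- Dissolve doxycycline hyclate in water at 1 mg/mL, filter sterilise, and freeze aliquots at −20 °C away from light.
- Use 2 µL per 2 mL for 1 µg/mL, ideally mixed into one batch of medium for all wells. If you stay with ethanol, keep it at or below 0.1%.
- Start from untreated cultures or fresh vials, since any survivors will be stressed.

To confirm the cause overnight, set up four parental wells: untreated, 100 µL ethanol alone, 100 µL of the suspect stock, and fresh aqueous doxycycline at 1 µg/mL. If both ethanol-containing wells die, the solvent explains it. If only the suspect stock kills, it is probably too concentrated or was made up incorrectly, so discard it.

Once the cells are healthy, titrate from 10 to 1,000 ng/mL and use the lowest dose giving adequate, comparable wild-type and mutant expression.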